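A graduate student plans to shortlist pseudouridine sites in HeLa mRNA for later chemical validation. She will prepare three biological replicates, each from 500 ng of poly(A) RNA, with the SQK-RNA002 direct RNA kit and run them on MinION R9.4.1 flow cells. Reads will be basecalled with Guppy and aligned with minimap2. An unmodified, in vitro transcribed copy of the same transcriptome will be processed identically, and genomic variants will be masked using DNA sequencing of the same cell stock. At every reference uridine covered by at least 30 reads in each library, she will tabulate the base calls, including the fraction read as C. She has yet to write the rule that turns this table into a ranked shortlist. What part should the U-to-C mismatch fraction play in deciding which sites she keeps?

Pseudouridine changes the current through an R9.4.1 pore, and Guppy often interprets that change as a C. The mismatch is therefore a real, though indirect, signal of modification. What else could produce it? A genomic T-to-C variant could, but she is masking those using the same cell stock. Some sequences are miscalled even when unmodified, but her in vitro transcribed copy measures that background at each position. What carries information is the excess of C calls in native RNA over this control.

Now consider whether a larger excess means a better site. Within one sequence context, it should rise with the proportion of molecules modified. Its ceiling, however, depends on the neighboring bases, because several nucleotides occupy the pore's sensing region together. A fully modified site in one context might yield fewer C calls than a partly modified site in another. The unmodified control supplies the floor but cannot reveal that ceiling. A large excess is thus good evidence of modification, while a small one is weak evidence against it.

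Read depth needs similar thought. At 30 reads, a 10% mismatch is just three calls, so ranking on raw fractions would promote lucky counts. More reads help greatly at first, but they cannot remove small systematic differences between libraries. With thousands of reads, a trivial difference becomes highly significant, so ranking on P values would favor abundant transcripts. A lower confidence bound on the excess handles both cases, penalizing thin coverage while approaching the actual effect size as coverage grows.

Other uridine modifications, or modified neighbors, could also cause miscalls that vanish in the control. Her design cannot exclude these, but that is the job of the planned chemical validation.

She should therefore make the control-subtracted U-to-C fraction her main ranking signal, keeping sites with an excess in all three replicates and ordering them by its lower confidence bound. I am confident that this will enrich for pseudouridine, though it will probably miss sites in unresponsive contexts. She should read the order as strength of evidence, without treating the fractions as percent modification.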